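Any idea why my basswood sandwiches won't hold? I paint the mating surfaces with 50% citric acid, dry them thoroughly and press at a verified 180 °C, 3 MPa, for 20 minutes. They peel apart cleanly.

My best bet is that it's because you coat both faces. Citric acid bonds the wood's own polymers, and two coats may hinder contact or simply be too much acid. Paint one face with about 134 g/m² of your solution, dry it and press it against bare wood. That suits poplar, so check it on basswood alongside your usual joint. If it fails too:

- If the opened faces look bare, absorbent basswood may be starving the joint. Build up to about 100 g of solid per square metre on the one face. Dry only until barely tacky, since a little moisture improves contact.
- If they're pale and crystalline or sticky, the joint may be lagging behind the platens. Put a thermocouple in it and time from 175 °C.
- If they're glossy or patchily brown, suspect poor contact or aged surfaces. Sand flat with 150 grit just before coating.

Cool under a weight before testing. If they still peel, replace half the acid with sucrose and press at 190 °C for a fuller glue line.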